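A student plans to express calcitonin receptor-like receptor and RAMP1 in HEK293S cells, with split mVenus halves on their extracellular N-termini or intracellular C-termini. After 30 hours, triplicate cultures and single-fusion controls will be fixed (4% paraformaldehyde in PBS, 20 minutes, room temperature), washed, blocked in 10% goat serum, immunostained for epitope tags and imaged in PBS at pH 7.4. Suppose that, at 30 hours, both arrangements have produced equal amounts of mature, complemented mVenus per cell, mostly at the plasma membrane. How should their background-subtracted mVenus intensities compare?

The two arrangements should give approximately equal background-subtracted mVenus intensities, with a similar outline of fluorescence at the plasma membrane, provided they are imaged with the same settings.

Once the halves have assembled and the chromophore has matured, brightness depends mainly on the number of fluorescent molecules and their chemical environment. The amounts are equal here, and the same fluorophore sits only nanometres away on one side of the membrane or the other.

One might wonder whether the extracellular mVenus, facing the fixative directly, would be dimmed more. That would require a substantial difference in exposure or a lasting difference in pH. Formaldehyde, however, is small and crosses membranes rapidly compared with a 20-minute fixation, so both arrangements are exposed for essentially the whole period. Fixation may reduce fluorescence somewhat, but it should do so similarly in both, with the chromophore enclosed in the same protein barrel. The fixative is buffered, mild acid quenching is reversible, and fixed cells no longer maintain their pH gradients. After washing, both forms will therefore be read at about pH 7.4, well above the pKa of Venus, which is roughly 6.

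The single-fusion controls should show only autofluorescence in the mVenus channel, because neither half fluoresces alone. Both complemented pairs should stand above that background to a similar degree, giving an extracellular-to-intracellular intensity ratio near 1, within the variation among the triplicate cultures.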